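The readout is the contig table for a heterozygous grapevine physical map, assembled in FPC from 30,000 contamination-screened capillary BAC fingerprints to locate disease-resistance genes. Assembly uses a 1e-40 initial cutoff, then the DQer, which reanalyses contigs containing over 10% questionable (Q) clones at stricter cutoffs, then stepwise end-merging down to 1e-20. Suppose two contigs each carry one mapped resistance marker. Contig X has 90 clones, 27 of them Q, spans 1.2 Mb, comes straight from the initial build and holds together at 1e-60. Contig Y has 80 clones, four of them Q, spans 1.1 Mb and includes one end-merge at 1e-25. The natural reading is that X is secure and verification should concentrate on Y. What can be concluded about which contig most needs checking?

Tightening the cutoff works when false joins come from chance band matches, because these are weaker than true overlaps. Survival at 1e-60 therefore rules out coincidence in X. However, clones from duplicated regions really do share bands and can stay together at very strict cutoffs, and resistance genes often occur in such regions. With 30% Q clones, three times your threshold, X is a contig that the DQer flagged and failed to resolve. Results from different labs are mixed on whether such stable, Q-rich contigs are especially likely to be chimeric.

Could those Q clones be harmless? Contamination has been screened, but reading Q clones as signs of misassembly also assumes one banding pattern per locus. Your vine has two haplotypes, whose restriction differences can generate Q clones at the correct locus. X is therefore not necessarily chimeric, although mixed haplotypes can still distort the clone order and distances you need to get from marker to gene.

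Depth might distinguish these explanations, since collapsed copies should pile up clones. X has 75 clones per Mb and Y about 73, which argues against wholesale collapse. But the spans are themselves estimated from bands and can be inflated by mismatches, and a join through one shared repeat need not raise average depth. A single marker cannot settle it either, as it anchors only one point.

Y's 5% Q clones suggest a consistent interior, though they say little about the end-merge. Even across roughly 450 million clone pairs, a chance match at 1e-25 is very unlikely. A repeat could still have caused that join, but the doubt centres on one known junction, whereas X's could affect its whole length.

X most needs checking, although it has not been shown to be wrong. Genetically map low-copy BAC-end markers from its ends and interior to test location and order, then confirm Y's merge with one marker on the side opposite its existing anchor.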